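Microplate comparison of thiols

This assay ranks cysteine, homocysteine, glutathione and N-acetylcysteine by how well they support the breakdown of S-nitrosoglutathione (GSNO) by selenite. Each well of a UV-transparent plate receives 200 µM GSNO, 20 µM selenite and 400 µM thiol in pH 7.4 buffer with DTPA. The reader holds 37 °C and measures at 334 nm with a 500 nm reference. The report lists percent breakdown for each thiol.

1. Read the wells with GSNO alone to obtain A_start, where A = A334 − A500. Add selenite, then thiol.
2. Select kinetic mode, and run few enough wells to scan each every 30 seconds for 30 minutes. A single final read is unsafe: cysteine wells can run out of GSNO within about five minutes, then gain absorbance from secondary products. The reference wavelength does not cancel this, and the fastest wells may end up looking half reacted.
3. Take each well's lowest value and report 100 × (A_start − A_min)/A_start with its time. This step matters most. Write "at least" if the signal climbs afterward, because product formation may overlap GSNO loss.
4. Inspect the spectra. Loss of the 334 nm band supports completion, while growth in raw A480 reveals products.
5. Rank thiols by b from A(t) = c + a·exp(−bt), fitted to the decline only, since several may reach completion.
6. Include wells lacking GSNO to show product absorbance. Do not subtract them, as GSNO may change what forms.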